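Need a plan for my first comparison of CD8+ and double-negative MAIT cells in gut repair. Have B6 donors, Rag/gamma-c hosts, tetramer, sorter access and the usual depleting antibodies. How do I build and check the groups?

I would sort the two subsets and transfer equal numbers into separate hosts. Depleting a mixed graft is unreliable, because CD8+ MAIT cells can persist after a short antibody course, and it leaves no CD8-only group.

1. Pilot the yield first. B6 mice often give only a few thousand MAIT cells each, with CD8+ cells the minority. Expand them in donors with 5-OP-RU plus a TLR agonist such as CpG, then pool lung, liver and spleen about a week later. Expansion in culture is the fallback, although either method can alter function.
2. Sort live CD45+, CD19-negative, TCRβ+, MR1/5-OP-RU tetramer+ cells, exclude CD4+ cells, and split by CD8α. Set the gate with 6-FP control tetramer, and stain CD8β to distinguish αα from αβ cells. Aim for over 98% purity, since conventional T cells expand in these hosts and can cause colitis.
3. Set up CD8+, double-negative and vehicle groups, plus a few uninjured mice. Add a mixed group if cells allow. I would pilot 10,000 to 50,000 cells intravenously in three hosts per subset, then plan on eight to ten per group, adjusted for variability. Match sex and age, and mix groups within cages to balance microbiota.
4. At four weeks, count MAIT cells in the pilot hosts' colonic lamina propria, mesenteric nodes and liver, since blood is a poor guide. Check for subset switching and tetramer-negative T cells. Run spleen through your gut digestion too, because enzymes can strip CD8 and create false double negatives.
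5. Once engraftment is confirmed, try 2% DSS for five days followed by seven days of water, titrating first in these hosts. Compare weight, colon length, blinded histology and epithelial Ki67 at peak injury and during recovery, so you can separate protection from repair. Count the graft at endpoint, as better engraftment can mimic better function.

To clear conventional T cells that escape the sort, give every group 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 after transfer and again on day 5 or 6, then stop. Mixed MAIT grafts still populate the lung with their CD8+ share largely intact. This is less certain for a small, pure CD8+ graft in the gut, so add untreated hosts to the pilot and compare counts, ruling out CD8 masking by residual antibody. If that graft suffers, use a second sort and anti-CD4 alone for all groups.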